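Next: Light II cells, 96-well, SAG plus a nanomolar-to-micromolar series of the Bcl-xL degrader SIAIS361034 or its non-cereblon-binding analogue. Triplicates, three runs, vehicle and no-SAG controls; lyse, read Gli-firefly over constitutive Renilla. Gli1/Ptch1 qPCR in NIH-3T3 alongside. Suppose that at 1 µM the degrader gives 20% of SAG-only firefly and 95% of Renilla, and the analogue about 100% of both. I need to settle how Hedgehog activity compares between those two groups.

I first wonder whether removing Bcl-xL is simply killing or sickening the cells. To explain an 80% fall in firefly, cell loss or a general shutdown of expression would have to be severe, and it should pull Renilla down substantially too. Renilla is at 95%. Differences in reporter turnover could hide some mild, early stress, but over the usual day or more of SAG induction I would not expect them to produce a gap this large. Toxicity is therefore an unlikely explanation at 1 µM, whatever happens at higher doses.

Could the compound be inhibiting firefly luciferase directly? The closely related analogue leaves the signal untouched, and lysis after removing the medium dilutes any carried-over compound, so that also seems unlikely. The Gli1 and Ptch1 qPCR provides a luciferase-independent check, and I would expect both transcripts to fall with the degrader and stay induced with the analogue.

That leaves the arithmetic. The degrader gives 0.20 divided by 0.95, or about 0.21 of the SAG-only ratio, while the analogue gives about 1.0. I would report that Hedgehog reporter activity at 1 µM is about 79% lower, or nearly fivefold lower, with the degrader than with the analogue, which shows no detectable inhibition. Subtracting the no-SAG baseline would make inhibition of the induced component somewhat greater. The contrast supports cereblon-dependent inhibition of the pathway, consistent with Bcl-xL degradation, although attributing it specifically to that protein would take a knockdown or rescue.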